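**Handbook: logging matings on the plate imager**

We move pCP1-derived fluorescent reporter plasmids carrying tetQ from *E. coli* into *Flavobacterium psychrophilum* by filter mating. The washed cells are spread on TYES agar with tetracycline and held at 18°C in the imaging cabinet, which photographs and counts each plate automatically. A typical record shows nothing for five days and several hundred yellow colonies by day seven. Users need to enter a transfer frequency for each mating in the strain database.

Such records can arise without any transfer. Plasmid-free recipients can form hundreds of colonies on tetracycline-TYES by days 6–7, and the imager counts them all.

1. Use a vector with the tetQ coding sequence replaced by aac(6′)-aph(2″), keeping the expression signals, and select on 10 µg/mL gentamicin. Expect real transconjugants in about 3–4 days without that background.
2. Image a parallel mating with the plasmid-free donor, matching cell numbers, agar batch and incubation. This shows what grows without transfer. Donor counterselection cannot remove these colonies, because they are recipients.
3. Review images daily and pick while the control is blank. Similar counts on both plates make the selection uninformative.
4. Restreak candidates beside the parent and extract the plasmid, because PCR from the original plate can detect leftover donor DNA.
5. Enter (colonies × fraction confirmed) / (fraction plated × total viable recipients). Mark existing tetracycline counts as unverified, since they establish neither success nor failure.

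The evidence covers few conditions, so keep tetracycline if your control stays blank and your colonies contain plasmid.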